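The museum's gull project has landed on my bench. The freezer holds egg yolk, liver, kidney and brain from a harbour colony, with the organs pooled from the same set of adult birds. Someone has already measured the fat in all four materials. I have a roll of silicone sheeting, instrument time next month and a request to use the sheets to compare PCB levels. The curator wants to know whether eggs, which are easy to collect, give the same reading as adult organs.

What will actually be in my extracts? There will be PCBs from the silicone, plus PCBs from whatever lipid has soaked into it. If yolk and brain give up different amounts of lipid, I could report a difference that the sheets created.

It is tempting to estimate this from the fat figures, but uptake doesn't follow them. The rough guide from marine mammals is a 0.3% gain in brain and 0.6% in kidney, although kidney is leaner. Perhaps membrane lipids enter silicone less easily, but that is untested. The guide itself is shaky and says nothing about birds or yolk. I should allow for differences of at least twofold, which rules out a single average too. Every sheet needs its own two weighings.

First I'll book the microbalance, as I may be looking for 0.3 mg on a 100 mg piece. I'll cut replicates in two thicknesses within 125–350 µm, clean them in solvent, dry them and record each mass, m. I must keep depletion under 5%, so the small brain pool will limit how much silicone I use.

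Everything goes at 4 °C. The lean homogenates need the sheets relocated eight to ten times a day for seven to nine days. Two to three undisturbed days suits oily blubber, but I can't assume that for yolk, so it gets the longer routine.

Afterwards I'll wipe, rinse quickly in water, dry and reweigh, all before extracting. Then f is the gain over m, and C = A/[m(1 + Kf)], with A the amount after blank subtraction. I'll look up the lipid/silicone partition coefficient K for each congener, falling back on 23. Multiplying C by K gives the lipid-based value.

Thick and thin sheets should agree after correction, or I haven't reached equilibrium. Weight only stands in for lipid, and brain's gain may barely clear the noise, so I need procedural blanks alongside the replicates.

The curator will get both raw and corrected comparisons. Kidney against brain may move by just 7% or so, but any sheet gaining 1% would read over a fifth too high if I left it alone.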